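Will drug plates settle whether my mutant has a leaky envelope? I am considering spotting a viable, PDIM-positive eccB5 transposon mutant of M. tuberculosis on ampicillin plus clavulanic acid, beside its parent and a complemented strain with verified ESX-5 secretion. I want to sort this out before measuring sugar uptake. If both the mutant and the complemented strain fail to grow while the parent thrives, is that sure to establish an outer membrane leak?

No. That pattern establishes a background defect, but altered beta-lactamase activity or peptidoglycan could explain it as well as a leak. Do run the plates, with 30 µg/ml of each drug and drug-free controls. ESX-5 core mutants can keep PDIM and stay hypersensitive after complementation, so without plates you could blame eccB5 wrongly. Follow up with ethidium bromide: uptake above the parent's supports a leak, while normal uptake leaves the cause open. If hypersensitivity persists, sequence or rebuild the strain, and credit eccB5 only with uptake changes that complementation reverses.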